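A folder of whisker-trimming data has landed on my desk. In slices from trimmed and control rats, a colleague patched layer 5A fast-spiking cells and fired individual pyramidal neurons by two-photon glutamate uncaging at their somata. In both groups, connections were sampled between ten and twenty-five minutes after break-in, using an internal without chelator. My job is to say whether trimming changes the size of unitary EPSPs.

A rushed answer would treat every connection as independent and overstate my certainty, since several share an interneuron and several interneurons share a rat. That calls for the usual nested analysis.

Do I also need to worry about the sampling window? I would if these were dual whole-cell recordings. Dialysing a layer 5A pyramidal cell can nearly double its EPSP in a fast-spiking partner within half an hour, apparently by increasing release, so unequal holding times could create a group difference. But these pyramidal cells were fired by uncaging and never patched. Their cytoplasm was not exchanged, so I have no presynaptic plateau to wait for and no reason to swap partners.

I will go ahead normally. I will exclude recordings with access resistance changes above 15%, and responses contaminated by direct uncaging onto the interneuron. Then I will average each connection's EPSPs and fit a mixed model, with trimming as a fixed effect and interneurons nested within rats as random effects. I will report the group difference and its confidence interval using the whole sampling window.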